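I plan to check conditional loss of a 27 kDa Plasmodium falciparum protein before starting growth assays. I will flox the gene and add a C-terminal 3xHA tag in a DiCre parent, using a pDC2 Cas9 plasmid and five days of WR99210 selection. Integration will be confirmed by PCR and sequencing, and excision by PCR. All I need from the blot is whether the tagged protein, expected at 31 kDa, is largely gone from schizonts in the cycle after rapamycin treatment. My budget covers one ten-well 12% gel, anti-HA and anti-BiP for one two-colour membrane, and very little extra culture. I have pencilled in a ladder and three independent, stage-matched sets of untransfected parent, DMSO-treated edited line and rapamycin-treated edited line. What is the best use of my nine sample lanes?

The result I expect is a missing band, and its meaning depends on how little protein I could have seen. If the DMSO signal is modest, a blank rapamycin lane might conceal a quarter of the starting amount. Some remainder is plausible, since unexcised parasites will keep making the protein and some made before excision could persist through reinvasion. My pencilled layout gives me no scale for judging that.

Do the three parent lanes earn their space? They would reveal an unrelated band near 31 kDa, perhaps from antibody cross-reaction or haemoglobin dimers carried through from the red cells. That deserves one lane. But it is the same parent each time, prepared at the same stage, so I expect repeats to add little. Background would also tend to make depletion look incomplete, and is unlikely to fake a success.

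Could the edited line contain something confusing that the parent lacks? The Cas9 plasmid may linger after five days of selection, but Cas9 would run far above my band even if tagged, and the resistance marker shouldn't bind anti-HA. The DiCre halves are already in the parent. Excision could leave an untagged fragment, depending on where I put the loxP sites, but no arrangement of lanes would reveal that with this antibody. BiP, at roughly 70 kDa, is well clear of the target.

The treated pairs do need repeating, because excision and harvest timing can vary between experiments. If loss of the protein delays development, younger parasites could give a weaker band for that reason alone, but stage matching addresses this. I am fairly sure the two spare parent lanes are the ones to give up.

So I will load the ladder, one parent, all three DMSO and rapamycin pairs, and one of the DMSO lysates at 25% and 10% of the normal load. The dilutions need only about a third of a lane's worth of extra lysate, and I save two parent preparations. If the 10% band is visible and the rapamycin bands are weaker, with comparable BiP across the full loads, I can call the loss roughly 90% or better. If only the 25% band shows, I will claim the looser bound.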